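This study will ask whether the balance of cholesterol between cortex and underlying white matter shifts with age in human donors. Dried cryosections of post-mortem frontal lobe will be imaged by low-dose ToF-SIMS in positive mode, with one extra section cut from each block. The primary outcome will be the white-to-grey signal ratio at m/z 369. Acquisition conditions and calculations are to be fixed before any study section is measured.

**Beam.** We will use water clusters, because the outcome depends on a sound grey-matter denominator. Selecting Ar/CO2 for its low fragmentation would put that at risk. In low-dose, positive-mode images of dried mouse brain, 70 keV Ar/CO2 barely registers cerebellar grey-matter cholesterol and produces less m/z 369 than 40 keV C60, which fragments more. C60 performs differently across laboratories and can also overlook grey matter. Under-detection there would exaggerate our ratios.

**Acquisition.** Clusters will be CO2-doped, contain about 20,000 molecules and be delivered at 70 keV to about 1e12 ions/cm². Settings will be the same for all donors.

**Preliminary check.** On an extra section, we will image adjoining, previously unexposed cortical fields with water and with the facility's standard beam. Dose will be matched and both will run in positive mode. We will calculate each beam's mean cholesterol yield and the variation between fields. If water exceeds the standard beam by much more than that variation, we will conclude that the standard beam under-detects cortical cholesterol.

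**Calculation.** Grey and white regions will be outlined from anatomy. For each donor, mean m/z 369 counts per pixel in white matter will be divided by the corresponding grey-matter mean. This relative measure will be examined against age.

**Is this certain to work?** In dried mouse brain, water clusters can be relied on to show cholesterol in both tissues and to reflect their concentration ratio better than C60 or Ar/CO2. They need not give the highest counts, since 40 keV C60 can exceed them. Human post-mortem tissue goes beyond that rodent evidence, which is why the preliminary check uses our own material. We will complete that check first and base the primary outcome on water-cluster images.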